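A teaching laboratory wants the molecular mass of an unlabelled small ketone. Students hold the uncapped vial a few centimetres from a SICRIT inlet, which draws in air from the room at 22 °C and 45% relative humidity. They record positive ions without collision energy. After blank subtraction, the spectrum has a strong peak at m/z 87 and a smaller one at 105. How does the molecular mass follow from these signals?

The discharge creates reagent ions BH⁺, which pass a proton to the ketone M. The energy released is PA(M) − PA(B), where PA is proton affinity and PA(M) is about 810–840 kJ/mol.

If the gas held only a few ppm of water, B could be N₂, with a PA of 494. The resulting 320–350 kJ/mol would break up the ketone, and the strongest peak would be a fragment.

This inlet, however, draws room air at 45% relative humidity, which is about 1% water by volume. Any N₂H⁺ quickly gives its proton to water, leaving H₃O⁺ and its hydrates as the reagents. With water's PA of 691, the release is at most about 120–150 kJ/mol, and MH⁺ largely survives.

The usual reading therefore holds. The peak at 87 is MH⁺, so M = 87 − 1 = 86. The second peak is its hydrate, since 87 + 18 = 105. The students should report a nominal mass of 86, consistent with a pentanone isomer, with no change to the setup.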